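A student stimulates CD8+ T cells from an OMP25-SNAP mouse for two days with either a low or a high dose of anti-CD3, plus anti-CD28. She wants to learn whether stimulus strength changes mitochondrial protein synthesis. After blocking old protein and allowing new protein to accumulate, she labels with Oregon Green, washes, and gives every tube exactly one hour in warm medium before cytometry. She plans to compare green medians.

**1. Would a lower median establish lower synthesis?**

No. Some cells lose label through autophagy during that hour, and equal waiting does not mean equal loss.

**2. When should she measure?**

She should read immediately after cold washes, omitting the warm rest and confirming signal above tag-negative and freshly blocked controls.

**3. How can she recognize clearance?**

She should incubate freshly labeled aliquots at 37°C with 20 nM bafilomycin A or vehicle, sampling at 30, 60 and 120 minutes. A dim population that is absent initially and smaller with the drug indicates clearance.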